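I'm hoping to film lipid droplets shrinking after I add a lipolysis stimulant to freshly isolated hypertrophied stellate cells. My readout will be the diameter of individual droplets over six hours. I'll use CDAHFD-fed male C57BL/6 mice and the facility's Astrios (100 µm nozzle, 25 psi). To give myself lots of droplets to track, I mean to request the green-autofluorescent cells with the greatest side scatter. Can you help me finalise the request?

The words that catch my eye are "greatest side scatter". Those events mostly give opaque cells whose whole cytoplasm fluoresces, leaving you no separate droplets to measure. I suspect they are injured or dead, but they are useless for droplet tracking either way. Only about one in four is intact, versus about half of the medium-scatter cells, and green brightness won't distinguish them. Ask for a small trial collection from both bands and view it by phase contrast. Provided the medium band clearly wins, request that band for filming.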